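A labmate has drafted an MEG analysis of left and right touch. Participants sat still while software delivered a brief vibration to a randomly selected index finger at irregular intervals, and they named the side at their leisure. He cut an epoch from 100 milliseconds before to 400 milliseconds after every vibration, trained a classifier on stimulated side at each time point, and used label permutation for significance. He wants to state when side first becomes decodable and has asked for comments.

The design supports the analysis he has chosen.

Decoding onsets become misleading when epochs are gathered backward from an action whose timing the participant controls. Brain state then helps determine which moments are selected, and similar states that led nowhere are left out. A slowly changing signal can yield a long ramp with no forecasting ability. Such studies need windows sampled independently of the action, plus a null model that shares the signal's dynamics.

Here time zero is a vibration scheduled by software, which also picks the side. Ongoing activity has no influence on either, and the question concerns what follows the stimulus. The unhurried verbal report plays no part in selecting epochs. He has no need for a forecasting analysis or a dynamical simulation, and can finish in the usual way.

1. Keep the epochs aligned to vibration onset, correcting for any delay between the trigger and the stimulator.

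2. Reject artifacts using criteria blind to side. Use causal or minimal filtering so that later responses do not spread backward, and note any filter delay.

3. Train at each time point and test on held-out blocks, fitting scaling and feature selection on training data alone.

4. Permute side labels within blocks and rerun the whole classifier, for example 1,000 times. Save the maximum accuracy across time from each run, and use the 95th percentile of those maxima as the threshold.

5. Inspect the prestimulus period, where accuracy should be at chance. Reliable decoding there would suggest leakage or a timing error.

6. Report the first poststimulus crossing, with its uncertainty across participants.

He can describe that latency as the time by which touch side is detectable in these recordings, bearing in mind that more data could reveal weaker information somewhat earlier.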